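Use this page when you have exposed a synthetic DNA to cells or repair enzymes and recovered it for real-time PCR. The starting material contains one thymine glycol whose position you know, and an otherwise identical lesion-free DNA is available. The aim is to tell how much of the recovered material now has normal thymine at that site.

1. Extend the primer one base past the damage, with A facing thymine glycol as its second-to-last base. The lesion alone blocks copying incompletely. This overlap suppresses unrepaired DNA better than stopping before or opposite it, giving roughly five or six cycles of separation.
2. Choose Taq without proofreading activity. Otherwise, expect separation to collapse to around one cycle, possibly because the primer gets trimmed.
3. Check endings from one base before to two past the lesion on pure damaged and intact templates, since the optimum may vary with sequence. Take the greatest separation that still amplifies intact DNA efficiently.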